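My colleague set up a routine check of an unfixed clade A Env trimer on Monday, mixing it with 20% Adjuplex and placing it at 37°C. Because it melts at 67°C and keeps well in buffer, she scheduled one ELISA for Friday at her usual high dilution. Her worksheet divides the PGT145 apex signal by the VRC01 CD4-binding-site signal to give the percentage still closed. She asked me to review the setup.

Unfixed Env can lose all detectable binding within three days in warm carbomer-lecithin, even with a melting temperature this high. The CD4-binding site disappears along with the apex, which suggests general degradation, although the mechanism is unknown. Friday's worksheet may therefore divide background by background and return a reassuring percentage. A late reading would suit saponin complexes better, as they leave around half after a week.

She should restart and collect at 0, 2, 6, 12, 24, 48 and 72 hours, assaying the later samples at the lowest practical dilution beside adjuvant-only wells. Each antibody needs its own calculation of 100 × response / untreated starting response, using readings in the linear range. Anything at background should be recorded as undetectable.

I would add an open-form antibody, reported as a direct response, and a native gel at each time. The gel matters because absent open-form binding cannot establish that trimer remains.

The supporting evidence is limited to a few trimers, and ELISA detection limits may differ from those of interferometry, so her rerun must establish the timing.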